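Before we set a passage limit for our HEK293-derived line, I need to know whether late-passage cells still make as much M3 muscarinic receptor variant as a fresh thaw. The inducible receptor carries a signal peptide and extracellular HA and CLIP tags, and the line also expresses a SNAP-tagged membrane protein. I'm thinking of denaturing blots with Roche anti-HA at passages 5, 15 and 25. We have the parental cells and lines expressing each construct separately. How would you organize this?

Most of this receptor in HEK293-derived cells is a mature, N-glycosylated form near 110 kDa, and Roche anti-HA does not detect it on denaturing blots. You would be setting your passage limit from a weaker, faster band, which need not track the total.

1. Probe with the NEB anti-SNAP antiserum that cross-reacts with CLIP, since it reveals both receptor forms.
2. It will also reveal your SNAP-tagged protein. Begin with parental cells and the two single-construct lines in adjacent lanes, heated at 60–65 °C in reducing sample buffer, to identify background and any overlapping bands.
3. If the receptor bands stand clear, dilute a lysate stepwise and confirm that both signals scale with loading.
4. Induce all passages identically. Within that linear range, try adding the two background-subtracted receptor signals and dividing by the loading signal, then express each passage relative to passage 5.

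If overlap or nonlinearity prevents this, estimate binding-competent receptor in membranes from specific [3H]QNB binding at roughly 15 nM, provided the SNAP-only line shows no appreciable binding. Set the limit at the latest passage that retains the level your assays need.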